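Dear colleague,

A cancer biologist would naturally assume that whatever a "kinase-dead" enzyme restores needs no kinase activity. Yet LKB1's K78I mutant restores gene expression in knockout cells, probably through residual activity, so a truly inactive allele such as D194A is needed for comparison.

Yeast workers meet something similar when a potent enzyme and its disabled mutant both block growth at high expression. Catalysis looks irrelevant, but the mutant probably retains a trace of it, which abundance magnifies. Both fields can mistake damage for absence.

Now to your project.

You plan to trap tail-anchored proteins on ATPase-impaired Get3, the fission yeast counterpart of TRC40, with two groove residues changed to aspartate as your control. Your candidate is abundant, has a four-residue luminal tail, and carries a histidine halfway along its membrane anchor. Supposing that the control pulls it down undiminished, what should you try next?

Your aspartate bait corresponds to those disabled enzymes, and continued binding to their continued effects. If its groove still works, you could spend months seeking a second site that doesn't exist.

The remedy differs, however, because this groove may have changed its preferences, and lowering expression wouldn't test that. Human TRC40 with L190D/I193D loses ordinary clients, even those with backup routes, but keeps golgins with a central transmembrane histidine. Charge is the suggested reason, and in your yeast this is only a suspicion.

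Put lysines at the same two positions. Compare all three traps in detergent-free cytosol, normalising to bait and including an ordinary client. Loss with lysines would suggest charge-sensitive groove binding, which you should probe by replacing the histidine. If both mutants retain your protein, then consider another binding mode.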